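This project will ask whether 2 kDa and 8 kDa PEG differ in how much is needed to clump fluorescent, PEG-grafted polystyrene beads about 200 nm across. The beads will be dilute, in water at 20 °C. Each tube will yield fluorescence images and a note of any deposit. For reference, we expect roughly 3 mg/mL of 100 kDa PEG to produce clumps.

Both polymers will be screened at 15, 40, 80 and 150 mg/mL, using 300 mg/mL stocks diluted as needed and mixed 1:1 with beads. Chains this short seem to need far more mass than 100 kDa PEG, possibly 40–50 times more. Doses near the reference value could thus give two sets of negatives and falsely suggest that the polymers behave alike. Their separate onsets are unknown, so each gets the full range.

Bead concentration and temperature will be constant. Controls will be beads without free polymer and beads with 1, 3 and 6 mg/mL of 100 kDa PEG. We will record images and deposits for up to two weeks, counting clusters as positive even when nothing settles, and dilute positives to see whether they come apart.

Should a polymer do nothing while the long chains work, we will first try raising it toward 300 mg/mL with a more concentrated stock. We will then subdivide the interval below each polymer's lowest positive dose and call the onsets different only if the refined intervals do not overlap.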